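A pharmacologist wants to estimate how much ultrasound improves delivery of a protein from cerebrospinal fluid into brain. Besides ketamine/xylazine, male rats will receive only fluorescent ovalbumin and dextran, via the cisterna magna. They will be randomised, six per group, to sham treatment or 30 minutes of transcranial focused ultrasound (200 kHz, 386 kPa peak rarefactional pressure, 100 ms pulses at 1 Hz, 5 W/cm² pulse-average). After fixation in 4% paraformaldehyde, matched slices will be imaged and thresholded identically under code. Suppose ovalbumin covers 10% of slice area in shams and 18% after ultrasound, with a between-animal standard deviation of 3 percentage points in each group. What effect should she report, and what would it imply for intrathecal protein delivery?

She should report that ultrasound increased ovalbumin coverage by 8 percentage points (95% confidence interval about 4 to 12), or 1.8-fold. This supports ultrasound as a way to spread intrathecal proteins more widely through the brain.

The standard error of the difference is about 1.7 points, giving t ≈ 4.6 with 10 degrees of freedom and p ≈ 0.001.

Tissue injury could also spread tracer, but it is unlikely at this exposure. The mechanical index is about 0.86, well below the diagnostic limit of 1.9, and no microbubbles are given to seed cavitation. The 10% duty cycle gives a time-average intensity of only 0.5 W/cm². Brain absorbs weakly at 200 kHz and perfusion removes heat, so warming should be roughly a few tenths of a degree, somewhat more beside the skull.

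The result can therefore be read as improved penetration from cerebrospinal fluid. The 1.8-fold figure describes the area reached by a 45 kDa protein in anaesthetised rats, and it justifies trying a therapeutic protein next.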